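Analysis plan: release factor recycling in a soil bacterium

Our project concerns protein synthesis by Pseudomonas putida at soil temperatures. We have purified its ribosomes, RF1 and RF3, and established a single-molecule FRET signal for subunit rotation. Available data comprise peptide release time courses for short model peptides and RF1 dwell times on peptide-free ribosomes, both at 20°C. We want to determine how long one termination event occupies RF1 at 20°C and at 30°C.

The primary measurement will be the first RF1 visit to ribosomes bearing peptidyl-tRNA. In E. coli, that visit includes an RF3-independent activation before rotation, lasting about 30 s at 20°C with very short peptides but under 1 s at 30°C. Rebinding skips it, and peptide release is too fast to explain it. If P. putida behaves similarly, summing our existing measurements could underestimate occupancy tenfold. We cannot assume that it does, so we will test it.

At each controlled temperature, we will omit recycling factor and score binding, rotation and departure separately for first and subsequent visits. Cool recordings will run six minutes at 10 frames per second, with dye lifetimes near 300 s. A lifetime equal to the wait would halve its apparent mean.

RF3 will be titrated from zero to saturation. A first-visit delay that persists at saturation and greatly exceeds peptide release will indicate activation.

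Finally, we will measure bulk turnover with excess termination complexes and saturating RF3. Dividing active RF1 by the initial release rate should approximately reproduce the first-visit duration, which we will report as the occupancy time.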